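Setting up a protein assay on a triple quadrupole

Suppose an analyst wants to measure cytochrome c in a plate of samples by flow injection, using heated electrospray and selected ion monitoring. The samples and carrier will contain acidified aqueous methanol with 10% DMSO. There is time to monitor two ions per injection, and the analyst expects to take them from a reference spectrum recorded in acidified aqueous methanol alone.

Choose the ions from a full scan of a control containing 10% DMSO. On a heated-source Q-TOF, acid-unfolded cytochrome c loses charge above about 3% DMSO, carrying one to three fewer charges near 15%, so the reference ions could miss the strongest peaks. Your source is different, and results vary between laboratories, so compare matched samples with and without DMSO. Until then, scan widely, allowing extra room toward higher m/z. Then monitor the adjacent pair with the greatest summed intensity in the DMSO control.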